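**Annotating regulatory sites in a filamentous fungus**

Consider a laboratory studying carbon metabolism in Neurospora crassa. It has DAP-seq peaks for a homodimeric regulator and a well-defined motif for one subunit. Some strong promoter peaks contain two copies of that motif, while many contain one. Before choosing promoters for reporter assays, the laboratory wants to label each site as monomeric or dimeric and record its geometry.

Learn full-length motifs for tight arrangements before labeling any single-copy site monomeric. At gaps of about 0–1 bp, one half of a dimer may prefer entirely different bases. Searching for two consensus copies can then miss even the most frequent dimeric site, and tolerating a mismatch is unlikely to help.

1. Tally consensus pairs by orientation and gap against a background that preserves monomer abundance. Leave negative results at short or overlapping spacings open.

2. Perform high-throughput SELEX with long random inserts and full-length protein, since truncation can shift spacing preferences. Build matrices de novo from enriched seeds and their single-mismatch neighbors, allowing several per arrangement. Above all, force neither half to resemble the monomer.

3. If only peaks are available, expect ordinary discovery to miss dimers, because thousands of sequences undersample long motifs. An untested fallback is to align and orient single monomer matches, find words enriched at fixed flanking offsets, and build matrices from those subsets. Hold back peaks for validation.

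4. Scan with each matrix, starting at p = 0.00001. Enrichment equals hits in peaks divided by hits in shuffled peaks. Change the informative bases in the matrix's altered half and rescan. Without a sharp, severalfold fall, the normal half may account for the signal.

5. Score bound and unbound windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports an altered motif, but little gain does not disqualify a conventional one. Inspect peaks with high dimer and low monomer scores.

6. Report enriched conventional arrangements alongside validated altered ones and their matrices. For any borrowed matrix, check whether simulated sequences selected with a looser, overlapping motif reproduce its enrichment. Confirm dimer binding by gel shift against a single-site probe.

The evidence comes from plant MYBs and is thin for drastic changes, so check each fungal protein separately, even close paralogs. If the learned halves match the monomer, consensus counting should suffice.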